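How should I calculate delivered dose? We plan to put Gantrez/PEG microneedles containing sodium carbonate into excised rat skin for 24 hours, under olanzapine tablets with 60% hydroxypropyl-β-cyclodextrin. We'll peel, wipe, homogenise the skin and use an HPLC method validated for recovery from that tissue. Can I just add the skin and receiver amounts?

Most people would query extraction efficiency, but your validation deals with that. I'd look at the large excess of solubiliser passing through the device, because ingredients that are innocent alone can cause trouble when concentrated and combined. In mildly acidic broth, phosphate that bacteria otherwise tolerate can worsen inhibition by organic acids, possibly through ionic strength. If cyclodextrin compromises your gel, drug-soaked fragments would enter the homogenate and inflate apparent delivery.

In pig skin, tablets with 78% or 99% of this cyclodextrin can make your gel shed tips by 24 hours, whatever its dry strength, whereas glucose doesn't. Your lower load in rat skin needs checking. Run your tablet and a glucose version for the full day, and before wiping, match any filled pores to truncated needles under magnification. If only cyclodextrin causes loss, retest with citric-acid-crosslinked PVA/PVP, which survives the richer tablets. Add the two amounts once removal is clean.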